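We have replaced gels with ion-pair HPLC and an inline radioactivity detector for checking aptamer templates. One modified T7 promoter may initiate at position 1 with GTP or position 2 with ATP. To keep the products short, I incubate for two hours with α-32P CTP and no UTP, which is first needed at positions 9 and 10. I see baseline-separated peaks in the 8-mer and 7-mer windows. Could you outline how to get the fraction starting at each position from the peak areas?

The priority is to find out which nucleotide begins the RNA in your 8-mer peak. A little stray UTP or misincorporation can take a position 2 chain through position 9, leaving it stalled before 10. It then has eight residues and may elute with the position 1 product. Anything up to the entire peak could be misassigned.

Begin by writing out p − s for each start s and the first few UTP positions p. Position 1 gives lengths of 8 and 9, while position 2 gives 7 and 8.

Next, inject a reaction containing UTP for comparison. Short peaks that are the same either way suggest abortive synthesis. Products longer than eight without UTP demonstrate a leak, though their absence guarantees nothing.

Then prepare one reaction with γ-32P ATP and another with γ-32P GTP, keeping your usual concentrations and timing. Use no phosphatase during cleanup, and pair each with inactive polymerase to detect label transfer by kinases. Radioactive 8-mer from γ-ATP is read-through RNA. Radioactive 8-mer from γ-GTP supports position 1 but leaves a mixture possible. No γ-GTP signal is inconclusive if that start needs enough GTP to swamp the tracer.

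Now calculate the amounts:

- The ratio r is the 8-mer area divided by the 7-mer area in the γ-ATP run.
- The amount S is the α-labeled 7-mer area divided by its labeled phosphate count.
- Position 2 output is D = S(1 + r).
- Position 1 output is U = (α-labeled 8-mer area − rSn)/m, with n labeled phosphates in the read-through product and m in the position 1 product.

Report U/(U + D), provided little RNA passes position 10 and both starts turn over similarly. Until you have the end labels, give a range from zero to the uncorrected fraction.

Finally, see whether briefer reactions or cleaner stocks lower the 8-mer's share, as read-through predicts. There is no standard leak rate to borrow, so use your own measurement.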